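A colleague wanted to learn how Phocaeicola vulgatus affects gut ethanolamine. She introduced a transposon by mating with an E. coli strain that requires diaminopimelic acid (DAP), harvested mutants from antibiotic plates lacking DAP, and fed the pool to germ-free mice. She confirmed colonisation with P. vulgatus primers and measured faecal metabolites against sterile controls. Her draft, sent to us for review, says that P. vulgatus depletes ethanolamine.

Samples from mice fed a conjugated library can contain the E. coli donor, which may survive selection even without DAP. Her primers and sterile controls would both miss it, and E. coli can consume ethanolamine. She should plate the inoculum in air with and without DAP. Whatever grows, she should also shotgun-profile the faecal DNA beside germ-free, blank and donor-spiked controls, confirming positives by donor markers and culture. Until then, the draft should describe "animals given the library" and say that donor carryover was not excluded.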